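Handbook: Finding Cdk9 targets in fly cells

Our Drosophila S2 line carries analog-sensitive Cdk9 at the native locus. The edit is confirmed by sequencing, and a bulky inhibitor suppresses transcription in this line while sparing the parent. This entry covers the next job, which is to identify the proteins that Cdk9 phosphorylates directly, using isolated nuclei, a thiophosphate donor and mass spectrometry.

1. Express additional tagged analog-sensitive Cdk9 in the edited line. A line that responds well to inhibitor can still label too weakly to reveal even established substrates. Omit this only if native labeling is strong, specific and recovers known targets.
2. Confirm increased expression by immunoblot, and check that cyclin T coprecipitates, because Cdk9 needs its cyclin to work.
3. Isolate nuclei for at least two replicates of about 1 mg protein each. Rotate with 100 µM 6-PhEt-ATP-γ-S for two hours at 30°C in hypotonic buffer with 0.5 mM MnCl₂, without ATP or GTP. Treat these as starting conditions.
4. Include wild-type nuclei with analog and overexpressing nuclei with ordinary ATP to define background.
5. Alkylate aliquots with p-nitrobenzyl mesylate and blot for thiophosphate ester beside the knock-in alone. Evidence that the benefit carries across kinases is thin, so look for a clear increase.
6. Keep sites found in every replicate and neither control, and check for known substrates.
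7. Compare candidates with phosphoproteomics after inhibition at native expression, since excess kinase can label inappropriate targets.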